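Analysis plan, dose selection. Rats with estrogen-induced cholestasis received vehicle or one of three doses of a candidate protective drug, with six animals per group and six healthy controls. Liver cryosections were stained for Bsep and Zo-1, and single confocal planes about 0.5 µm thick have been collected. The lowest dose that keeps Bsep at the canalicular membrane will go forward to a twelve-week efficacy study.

Score Bsep at the tight junctions relative to nearby cytoplasm, omitting the canalicular center. On perpendicular profiles with two equally bright Zo-1 peaks, calculate M/(N + F), summing both sides. M covers 0.5 µm centered on each peak, N the next 0.5 µm outward, and F 1 µm of deeper cytoplasm. Retrieval lowers this score. Compare doses with rats as replicates.

Center ratios and inside/total fractions could hide an effective dose, probably because thin planes cross either lumen or microvilli. That explanation is untested, so first confirm that the score separates healthy from vehicle-treated rats.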